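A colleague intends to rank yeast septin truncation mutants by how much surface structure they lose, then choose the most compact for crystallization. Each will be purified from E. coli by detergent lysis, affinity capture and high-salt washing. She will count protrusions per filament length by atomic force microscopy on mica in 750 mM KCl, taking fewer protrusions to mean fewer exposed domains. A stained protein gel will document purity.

The counts will be useful, but the ranking assumes that each protrusion is protein. A mutant can look smoother because it has lost the place where something else binds, and a protein stain will not exclude that.

For at least one yeast septin complex, this very workflow gives dots down one side of the filament at intervals near 32 nm. Removing either of two partners' C-terminal extensions clears them, whereas removing a third subunit's extension leaves them closer together. A shorter construct can thus score more protrusions. The dots also fuse now and then, which fits the likely, though unconfirmed, explanation that they are lipid from the host.

She should tabulate protrusions by the region they depend on, then add a direct comparison before ranking. Equal amounts of one dotted and one smooth construct should be extracted with chloroform and methanol and analysed by thin-layer chromatography. The plate needs a buffer blank, phospholipid standards and her detergent. She should also calculate how much lipid dots of that size and number would represent, add no more than that to a spare sample, and extract it identically. Only a visible spike makes empty lanes informative.

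If the spike shows and both constructs lack lipid and detergent, protein becomes the preferred reading and she needs no extra washing. If either turns up, the preparations contain carry-over. A stronger spot from the dotted construct would support a link to the dots while falling short of proof.

The first thing to try then is washing bead-bound protein with a dialyzable detergent such as CHAPS, removing it, and rescanning with and without lipid. Dots that wash off and reappear with lipid argue for bound lipid. Because the procedure is tentative, she must check that the complex is still complete.

The scans can go ahead, but the choice of crystallization construct should wait for the plate.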